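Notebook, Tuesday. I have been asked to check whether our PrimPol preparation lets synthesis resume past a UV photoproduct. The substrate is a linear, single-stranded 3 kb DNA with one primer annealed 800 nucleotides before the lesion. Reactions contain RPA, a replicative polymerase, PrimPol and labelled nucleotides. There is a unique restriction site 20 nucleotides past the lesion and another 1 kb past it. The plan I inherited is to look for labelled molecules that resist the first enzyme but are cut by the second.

Is one nearby site enough? It would worry me at a complete replication fork. There the other parental strand is copied too, and its lagging-strand daughter can survive a cut 20 nucleotides beyond the lesion position while being duplex farther along. I would then need sites staggered to about 85 nucleotides and a check for Okazaki fragments.

But this substrate is a single strand. There is no opposite template, so no lagging-strand daughter can form. Moving the cut outward would only throw away short gaps, which I want to keep.

I will follow the inherited plan. I will digest aliquots with each enzyme separately and run them beside uncut material. Continuous synthesis through the lesion makes both sites cleavable. Stalling alone leaves both single-stranded. Resistance at the near site with cleavage at the far one indicates a gap followed by new DNA.

I will include a reaction without PrimPol, and fully copied undamaged DNA to show that the digests finish. Gaps ending before the near site will be missed, and I will say so.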